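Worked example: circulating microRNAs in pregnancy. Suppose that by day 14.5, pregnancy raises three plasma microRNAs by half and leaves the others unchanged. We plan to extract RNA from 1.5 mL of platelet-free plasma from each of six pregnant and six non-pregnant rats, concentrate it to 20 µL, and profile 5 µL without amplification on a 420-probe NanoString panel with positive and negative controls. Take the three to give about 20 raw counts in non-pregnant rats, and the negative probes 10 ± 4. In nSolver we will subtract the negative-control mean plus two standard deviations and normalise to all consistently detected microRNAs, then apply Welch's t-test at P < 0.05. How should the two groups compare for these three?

The microRNAs must first survive extraction and concentration, with some left on columns and plastic. Only a quarter of the concentrate is loaded, equivalent to at most 375 µL of plasma, and only molecules that are tagged, hybridised, captured and imaged get counted. These losses should be similar between groups and are already reflected in the 20 counts. However, about 10 of those counts are background. Pregnancy raises only the other 10, so the expected raw counts are 20 and 25.

Subtraction then removes 18 counts, comprising the background and most of the baseline signal, and leaves nominal values of 2 and 7. Roughly a third or more of non-pregnant values will hit the software's floor, lifting that group's mean to around 3 or 4. The apparent ratio therefore depends on the threshold and floor, and the three could fail a detection filter altogether. Normalisation should add little bias, since most microRNAs are unchanged, but it cannot restore discarded signal.

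Counting noise also survives subtraction. It is roughly 4.5 to 5 counts per sample, as large as the difference itself. With six rats per group, power is roughly one in three per microRNA, and lower once biological variation and threshold noise are included.

The three will probably average higher in pregnancy, by an exaggerated and unstable factor of roughly two to three, yet each is more likely than not to miss P < 0.05. Subtracting only the mean background reduces the inflation but leaves the noise. Measuring the true 1.5-fold rise calls for RT-qPCR or droplet digital PCR on the remaining RNA.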